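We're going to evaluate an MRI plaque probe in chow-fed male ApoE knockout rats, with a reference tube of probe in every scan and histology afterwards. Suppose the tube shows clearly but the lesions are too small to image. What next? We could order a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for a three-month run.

Most people would first suspect the scan settings, but a clear reference signal would show that they detect the probe. Look instead at the idea of speeding up a disease by loading a system whose clearance is already broken. Material that cannot leave piles up, and may cause a crisis before it produces the gradual change you want.

Plaque takes months to grow, whereas blood lipid in these rats can soar much sooner. You risk having nothing alive to image. That recipe can wipe out ApoE knockouts within two weeks, suddenly and apparently through fluid in the lungs, probably from lipid overload. Wild-type rats tolerate it for months, so testing it on them proves nothing about knockouts. Experience elsewhere is mixed, so find out how your line responds.

I'd move to a milder diet. A 15% fat Paigen formula can produce coronary lesions, and a cholate-free Western diet is another candidate, but neither is assuredly safe. Don't rely on phasing it in. Pilot it in a few knockouts for a minimum of four weeks, with twice-daily breathing checks and lipids at baseline, about day five and weekly. Pull the diet if lipids keep shooting up, and euthanize rats that labor to breathe. Continue watching during the imaging study, since later deaths remain possible.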